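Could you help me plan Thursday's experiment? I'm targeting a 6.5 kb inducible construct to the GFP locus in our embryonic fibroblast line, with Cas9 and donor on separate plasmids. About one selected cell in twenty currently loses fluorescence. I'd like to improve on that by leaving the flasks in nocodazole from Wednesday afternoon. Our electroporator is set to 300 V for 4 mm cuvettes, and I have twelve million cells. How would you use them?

Most people would arrest everything and press the usual button. That risks most of your cells, because a night in nocodazole leaves fibroblasts far less able to survive the pulse. I would divide them among six cuvettes, each holding two million cells and 20 µg DNA in 250 µl Opti-MEM.

Leave two portions untreated until harvest. Give one 7 µl of 2.5 mg/ml nocodazole within that volume, and the other 7 µl DMSO. Pulse normally, plate without drug, and refresh the medium 15–18 hours later. This is your best prospect, offering perhaps four times the apparent knock-in, while pretreatment offers little.

Arrest the other four for 15 hours at 0.7 µg/ml. Pulse three at 225, 250 and 300 V, using two 10 ms pulses 10 seconds apart. Divide Friday's live counts by the unpulsed fourth, and favor whichever leaves the most live transfected cells, probably 250 V.

Score around day ten and sequence both junctions. This advice rests on one reporter system and experience elsewhere is inconsistent, so trust your controls.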